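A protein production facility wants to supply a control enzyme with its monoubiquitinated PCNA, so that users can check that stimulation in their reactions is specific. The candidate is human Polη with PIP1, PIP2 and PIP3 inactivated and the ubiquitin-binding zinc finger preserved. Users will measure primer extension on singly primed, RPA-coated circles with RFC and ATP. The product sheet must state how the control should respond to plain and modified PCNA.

State that the control should give less extension with either clamp than with none. A simple model shows why.

Let E0 be the fraction of primers extended beyond a fixed length without PCNA. Adding PCNA lets RFC load a fraction f of the templates, and these are extended with relative efficiency s. Well below saturation, extension is approximately E = E0[(1 − f) + fs]. The ratio to report is therefore

R = E/E0 = 1 + f(s − 1).

Predicting R = 1 assumes that a loaded template is as accessible as an unloaded one. However, the clamp apparently obstructs the primer end. Wild type overcomes this through PIP1 and PIP3, giving s > 1, whereas the control has s < 1. Ubiquitin does not reverse this, since stimulation through the zinc finger needs at least one PIP box. Both ratios thus fall below one, and a sheet promising no change or partial rescue would condemn sound enzyme.

The obstruction is inferred. Test its dependence on loading by omitting RFC, which should return R to about one, and set numerical limits from verified replicates.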